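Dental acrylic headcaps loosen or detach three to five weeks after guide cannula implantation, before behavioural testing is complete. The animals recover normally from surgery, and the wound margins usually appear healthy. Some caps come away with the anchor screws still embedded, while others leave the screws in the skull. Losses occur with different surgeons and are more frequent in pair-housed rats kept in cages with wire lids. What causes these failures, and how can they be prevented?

The likeliest cause is repeated knocking and levering against the wire lids, made worse by cagemates, and the screws tell you which joint is weak. Healthy margins make infection less likely, but check for pus or soft bone under failed caps.

Screws that leave with the cap have lost their grip in bone, usually through oversized holes, stripped threads or drilling heat, which causes resorption over weeks. Use a sharp, undersized bit in short bursts with saline cooling. Spread four screws across different skull plates, advancing them about 1 mm, until just snug.

Screws left in the skull mean the acrylic never locked around them. Leave about 1 mm beneath each head and flow runny cement underneath, onto a skull that is scraped, scored and completely dry. Keep the cap low and smooth.

Change the housing first, using taller cages with smooth lids and food on the floor. Keep the pairs, reuniting them after about a week of recovery, and hold the cap steady when removing dummies.

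Log screw location and cage type for each loss to see which problem remains. If losses continue, add an adhesive base such as C&B Metabond, with perforated cage dividers as a last resort. Any rat that loses its cap needs immediate veterinary assessment or euthanasia under your protocol.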